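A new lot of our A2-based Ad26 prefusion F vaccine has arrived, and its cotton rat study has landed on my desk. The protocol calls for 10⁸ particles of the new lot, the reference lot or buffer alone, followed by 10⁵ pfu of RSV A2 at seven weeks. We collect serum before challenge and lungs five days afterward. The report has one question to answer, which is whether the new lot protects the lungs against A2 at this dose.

Rushing to call virus-free lungs uninformative would be a mistake here. They become a problem when I'm assessing enhanced disease, which calls for seropositive animals with lung infection. Extra A2 scarcely produces those, so I would combine a B strain with marginal vaccine doses.

This report asks only about protection against A2, and clear lungs answer that directly. I'll run the protocol as written, confirm that the buffer group is well infected, and compare lung titers for each lot against it. I'll make no claim about enhanced disease.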